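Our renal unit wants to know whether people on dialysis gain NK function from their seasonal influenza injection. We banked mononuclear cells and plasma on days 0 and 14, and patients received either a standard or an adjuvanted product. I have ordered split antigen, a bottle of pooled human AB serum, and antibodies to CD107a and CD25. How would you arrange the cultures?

Add IFN-γ to your order and run two experiments. Your AB serum's influenza IgG will support CD107a and CD25 even on day 0, so flat results could wrongly be blamed on kidney disease. CD25 follows IgG and type I interferon, without detectable reliance on IL-2, making it a poor guide to T cell help.

First, test the cells. Deplete part of that bottle with protein G, aiming for 95–98% less influenza IgG by ELISA. Incubate both visits for 18 hours, with and without antigen, in 10% untreated or depleted serum. Add monensin and brefeldin A for the last three hours. Your endpoint is background-corrected IFN-γ on day 14 minus day 0, within each medium. Separate patients by cytomegalovirus serostatus, because carriers gain little.

Second, test the antibodies. Give day 0 cells antigen plus plasma from either visit for six hours, and compare CD107a separately for each product.

Reports are inconsistent, with later plasma raising or lowering CD107a, and dialysis patients may differ. Pilot a few patients to find the direction and confirm that IFN-γ withstands depletion.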